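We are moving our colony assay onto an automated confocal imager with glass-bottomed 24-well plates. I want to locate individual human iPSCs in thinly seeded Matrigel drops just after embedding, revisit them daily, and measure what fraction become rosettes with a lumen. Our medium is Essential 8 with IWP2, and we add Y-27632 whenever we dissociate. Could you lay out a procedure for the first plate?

Each successful track comes from a cell that first survives isolation and then builds a rosette, so early death lowers your fraction however good the imaging is. Sparse cells in Matrigel still die with Y-27632 alone in Essential 8, which contains no albumin. The key change is to supply albumin and the inhibitor together, which should give survival near that with CloneR.

1. Dissolve 100 mg human or bovine serum albumin in complete Essential 8 to make 10 mL, and filter-sterilise. Add 10 µL of 10 mM Y-27632 and 10 µL of 2 mM IWP2. This gives 1% albumin, 10 µM Y-27632 and 2 µM IWP2.
2. Prepare comparison media with only Y-27632, only albumin, or 10% CloneR replacing both, all with IWP2. Assign three wells to each of the four media. Labs have had mixed outcomes, and these doses are working values, so you need to check your own line.
3. Suspend single cells in each medium at about 30,000 per mL and mix with an equal volume of cold Matrigel. A 20 µL drop then holds about 300 cells.
4. Set the drops at 37°C for 30–60 minutes, cover with 0.5 mL of the matching medium, and record starting positions.
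5. At 24 hours, switch to medium without albumin or CloneR. Continue IWP2 to suppress mesoderm. Retain Y-27632 where used, as the best withdrawal time is unsettled.
6. On day 5, calculate 100 × rosettes / starting single cells. If survival is still poor, repeat with the supplements present throughout.
7. Stain for Ezrin to confirm one lumen, which should start opening around day 3. Look for a single cell layer positive for OCT4, SOX2, NANOG and OTX2 and negative for TBXT.
8. In spare wells seeded with mixed fluorescent and unlabelled cells, look for mosaic rosettes, which indicate aggregation.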